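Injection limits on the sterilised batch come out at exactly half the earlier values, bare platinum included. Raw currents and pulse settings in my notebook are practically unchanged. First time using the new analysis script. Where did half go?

Almost certainly into the new script. The injection limit is current times phase width divided by area, so unchanged currents and settings should give an unchanged answer. Sterilisation wouldn't halve both coated and bare platinum so exactly.

My first suspect is the pulse width. The script may treat your entry as the whole biphasic duration and divide by two, when you entered the width of one phase. Next, check whether the area is doubled, by counting both faces or using 2πr² for a disc. Then look for an amplitude halved because it is assumed to be peak to peak. Confusing diameter with radius would give a factor of four, so that doesn't fit.

Calculate one electrode by hand. For example, 100 µA for 200 µs is 20 nC, which on a 200 µm diameter disc is 0.064 mC/cm². Have the script print the current, phase width and area it actually uses, and see which differs from yours. If it integrates the recorded trace, check its sampling interval too.

Run a pre-sterilisation file through it as well, which should also come out halved. Let the hand calculation decide which version is right, because the old analysis may have counted both phases and doubled your earlier values. Then reprocess both batches with the corrected version, and keep that file as a test for future changes.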